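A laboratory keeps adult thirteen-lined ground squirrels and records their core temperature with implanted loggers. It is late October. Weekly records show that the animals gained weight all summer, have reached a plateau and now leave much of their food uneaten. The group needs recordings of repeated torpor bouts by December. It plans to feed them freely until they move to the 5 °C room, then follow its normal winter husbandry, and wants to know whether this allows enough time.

Time to first torpor is the wait for an animal's trigger plus its response time. In Syrian hamsters, which hibernate facultatively, food shortage is a strong trigger. Plentiful food therefore stretches the wait to about three months, whereas reducing rations after cold acclimation brings it near one.

These ground squirrels, however, are obligate hibernators with an annual rhythm. Their autumn fattening and fading appetite show that the wait is essentially over. Only the response time remains, usually days to a few weeks. Move them as planned and confirm repeated torpor and rewarming from the loggers.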